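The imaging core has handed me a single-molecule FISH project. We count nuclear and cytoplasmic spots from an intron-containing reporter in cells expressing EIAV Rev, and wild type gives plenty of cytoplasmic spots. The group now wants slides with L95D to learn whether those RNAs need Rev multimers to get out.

An empty cytoplasm with L95D would tell me little, however accurately I count. That mutant also loses nuclear localization, so it fails even on RNAs that tolerate weak multimerization. I'll request L95D with a C-terminal SV40 nuclear localization signal, which partly restores localization, or the milder, normally localized E109K. I'll stain for Rev and ask whether cytoplasmic counts, relative to wild type, fall clearly further than for a short Rev-dependent control. Since the requirement tends to increase with RNA length, the images will speak only for the transcript we probe.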